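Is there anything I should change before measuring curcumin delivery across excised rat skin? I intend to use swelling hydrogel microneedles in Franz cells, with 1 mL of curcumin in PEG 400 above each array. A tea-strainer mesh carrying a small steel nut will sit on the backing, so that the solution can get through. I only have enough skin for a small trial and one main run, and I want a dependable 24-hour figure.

Your mesh sits loose under liquid. On pig skin under PEG 400, light baskets leave some arrays displaced and unswollen, giving zeros beside good replicates, and rat skin might too. The needles may work free before swelling, or may not go in properly to begin with. A rigid open grid, clamped under the donor chamber over a 0.5 mm spacer, holds most arrays in pig skin. Spend your trial on several cells with each restraint, inserted identically, and check embedding when you dismantle. If your mesh loses arrays and the grid holds more, use the grid.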